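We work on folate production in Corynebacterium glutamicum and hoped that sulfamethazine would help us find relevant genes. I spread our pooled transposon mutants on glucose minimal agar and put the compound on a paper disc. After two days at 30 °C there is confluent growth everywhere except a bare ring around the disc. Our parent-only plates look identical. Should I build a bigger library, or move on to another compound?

Most people would plate more mutants, but extra coverage cannot reveal colonies that have not had time to grow. Cells resisting a sulfonamide may remain partly inhibited, emerging days after the lawn. Your result is inconclusive.

Keep both sets incubating, protected from drying, for at least a week. That figure comes from E. coli, so count daily and score when the excess of library colonies over parent colonies plateaus. The parent plates reveal spontaneous mutants and fading inhibition. If nothing emerges, report only that resistance was not detected under these conditions.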